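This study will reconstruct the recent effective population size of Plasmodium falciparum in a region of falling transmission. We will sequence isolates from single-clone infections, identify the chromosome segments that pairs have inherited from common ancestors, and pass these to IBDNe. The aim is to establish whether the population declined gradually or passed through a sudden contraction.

In simulated declines of this parasite, segments younger than 1.5 generations cause part of a spurious dip about 20 generations back. Excluding them greatly reduces it, whereas a 4 cM cutoff keeps them. Because results vary between labs, we will simulate a smooth decline matching our data and compare curves from true and called segments, with and without that exclusion. Field segments have no known ages and cannot be filtered this way. We will report the broad trend, describing any such dip as a possible artifact unless independent evidence supports a bottleneck.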